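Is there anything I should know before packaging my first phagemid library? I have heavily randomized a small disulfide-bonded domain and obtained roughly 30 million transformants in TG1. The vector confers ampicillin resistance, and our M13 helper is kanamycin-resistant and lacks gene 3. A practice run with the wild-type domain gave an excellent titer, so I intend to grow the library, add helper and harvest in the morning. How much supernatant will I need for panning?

Adding helper phage to TG1 is the standard route, but with a library like yours it can give titers several logs below the wild type. Your practice run contained none of the variants that might harm the host. These may spread when released phagemids enter other producers through F pili.

First, superinfect small cultures of the parent, the library and a mixture of both. If the library yields well, keep your plan. A mixture yielding far less than its parent fraction predicts means the library suppresses other cells' production.

If the library yields poorly, **produce phage in F-negative cells that already carry the helper genome**, since cells without pili cannot be superinfected.

1. Transform DH5alpha with helper DNA, select on kanamycin, and make the cells electrocompetent.
2. Grow your TG1 library without helper and purify its plasmids.
3. Electroporate this DNA into the helper-carrying cells. With T transformants and N equally abundant clones, you retain a fraction 1 − exp(−T/N). You need 90 million transformants to keep about 95%.
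4. Let the cells recover, then grow them overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin.
5. Pellet the cells and titer the supernatant on TG1. Expect 10^10 to 10^11 ampicillin-resistant units per mL. Kanamycin-resistant units, representing packaged helper, should be over 1,000-fold fewer.
6. Pan from buffered, blocked supernatant. Copies per clone equal titer × volume / N, so 1.5 mL provides 500 to 5,000. Omitting PEG precipitation is a precaution against aggregates.
7. Recover selected phagemids in TG1, purify their DNA, and repeat from step 3.

The evidence covers few scaffolds, and reinfection remains unproven because this method changes both strain and helper delivery. Sequence before and after packaging to check diversity, and test folding and display separately.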